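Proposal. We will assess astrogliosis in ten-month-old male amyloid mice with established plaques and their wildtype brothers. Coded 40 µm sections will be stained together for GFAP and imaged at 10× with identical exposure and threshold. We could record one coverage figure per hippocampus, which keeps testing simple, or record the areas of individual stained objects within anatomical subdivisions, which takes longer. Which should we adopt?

Review. Subjective thresholding is the usual objection to such work, but coded slides and identical settings answer it.

My concern is that the first option gives a single value to tissue that is affected in patches. Whenever responsive and unresponsive portions are totalled, a strong specific change looks weak and general. Enzyme therapy in Fabry mice illustrates this: some forms of a stored kidney lipid fall while others persist, so the total understates differences between treatments.

Your responsive portion is the astrocytes gathered around plaques. The rest may do worse than stay constant, because they can lose GFAP. Whole-hippocampus coverage can then lie below wildtype despite unmistakable focal astrogliosis, and you would report a diminished astrocyte response. Results differ among laboratories, and most report higher totals, so this needs checking in your line.

Please adopt the second option. Outline the whole hippocampus, dentate gyrus, cornu ammonis and stratum lacunosum-moleculare, and measure total coverage in each. Then run Analyze Particles on the same mask at 1400–Infinity µm², with no watershed or hole filling, to obtain clustered coverage. Verify on pilot images that this removes most isolated astrocytes, and lock the cutoff before decoding. Present the two measures together for every subregion, since one may climb as the other declines.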